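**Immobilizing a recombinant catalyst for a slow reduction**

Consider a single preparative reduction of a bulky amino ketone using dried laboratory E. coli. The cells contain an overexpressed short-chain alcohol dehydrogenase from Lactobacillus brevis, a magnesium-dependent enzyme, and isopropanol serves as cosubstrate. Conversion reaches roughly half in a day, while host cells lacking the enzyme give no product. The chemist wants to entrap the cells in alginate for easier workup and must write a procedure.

A hasty choice of zinc as the gelling ion would carry a useful rule over to the wrong enzyme. Calcium can sacrifice conversion when sluggish ketones are reduced by Candida parapsilosis, whose carbonyl reductase is a zinc enzyme. Fresh zinc beads deserve the first trial there, although the reason for their advantage is unsettled.

Here the slow substrate, isopropanol and single use all look familiar, but the reductase has no catalytic zinc to support. There is no established reason to expect the same benefit, and ordinary calcium alginate is appropriate.

Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C. Once it has cooled, blend in 4 g dried cells suspended in 20 mL water and stir for an hour. Drip the mixture into chilled 2% w/v calcium chloride, allow the beads to harden, and wash them with Tris buffer. Run the reduction with the enzyme's usual magnesium supplement, following conversion and enantiomeric excess. Free cells at the same biomass and ketone concentration will show whether entrapment slows the reaction. If conversion remains inadequate, adjust catalyst loading or reaction time.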